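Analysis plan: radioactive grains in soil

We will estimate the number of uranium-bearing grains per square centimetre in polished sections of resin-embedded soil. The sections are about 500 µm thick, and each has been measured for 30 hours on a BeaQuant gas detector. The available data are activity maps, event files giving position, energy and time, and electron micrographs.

Spots above background will be treated only as candidates. Air pockets in sections thicker than about 100 µm can produce false hotspots, as can dust. Spectra cannot reliably exclude these, and pockets travel with a repositioned section. Classification will therefore rest on count rate over time.

1. For every spot, however bright, we will plot the fraction of its counts in each of 25 equal time bins, retaining the first hours.
2. Flat profiles will indicate steady sources. A rise over several hours followed by a plateau will suggest an air pocket, while fading will suggest dust or electronic discharge. Erratic profiles will also be flagged.
3. We will assess noise using χ² = Σ(n − m)²/m, where n is each bin's raw count and m their mean, merging bins until m exceeds five. Degrees of freedom equal bins minus one. Sparse, flat profiles will remain unresolved.
4. Micrograph overlays will locate voids, and elemental mapping will check the composition of steady spots.

We will report steady sources, probable artifacts and unresolved spots separately, with section thickness. Uranium alpha counts represent only roughly the top 20 µm.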